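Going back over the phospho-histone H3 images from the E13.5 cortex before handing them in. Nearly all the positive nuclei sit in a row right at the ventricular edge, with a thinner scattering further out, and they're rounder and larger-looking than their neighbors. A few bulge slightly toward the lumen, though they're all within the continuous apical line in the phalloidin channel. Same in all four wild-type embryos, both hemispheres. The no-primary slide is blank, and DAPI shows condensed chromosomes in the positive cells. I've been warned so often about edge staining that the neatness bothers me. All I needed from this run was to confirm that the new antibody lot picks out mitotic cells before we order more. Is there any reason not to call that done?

No, you can call it done and order more. That neat row is exactly what phospho-histone H3 should show in E13.5 cortex.

- Radial glial nuclei migrate to the ventricular surface to divide, so most mitoses line up there.
- The thinner scattering further out fits intermediate progenitors dividing in the subventricular zone.
- Mitotic cells round up, which explains their larger appearance and slight bulging. Their position within the continuous phalloidin line places them in the neuroepithelium.

The edge artifact you've been warned about usually looks like a diffuse rim that ignores cell boundaries and often follows tears and the outer surface too. Your signal picks out individual cells with condensed chromosomes, which is independent evidence that they are mitotic. With a blank no-primary slide and the same result in four embryos, you don't need another control for this purpose.

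When you hand the images in, include an overview, a close-up of phospho-histone H3 with DAPI, and the no-primary image at matching settings. Record the lot number, dilution, fixation and any retrieval step alongside them.

Ask the supplier for the same lot when you order, since that is the one you've validated. If you have spare sections from these embryos, keep a few as a ready positive control for the next lot.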